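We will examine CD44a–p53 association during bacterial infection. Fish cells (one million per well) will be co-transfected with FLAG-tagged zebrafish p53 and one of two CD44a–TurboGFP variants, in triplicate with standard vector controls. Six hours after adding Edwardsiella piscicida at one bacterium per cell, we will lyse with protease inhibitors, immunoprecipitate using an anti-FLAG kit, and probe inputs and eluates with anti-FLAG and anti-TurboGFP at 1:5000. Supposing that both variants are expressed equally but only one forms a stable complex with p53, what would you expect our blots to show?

Following the proteins from the well, I first need both to reach the cleared lysate. CD44a is a membrane protein, so some could be left in the pellet, and some p53 could remain with chromatin. An ordinary detergent-containing immunoprecipitation buffer should recover enough of each, and the inputs will show that directly. Six hours at one bacterium per cell should leave plenty of material, and a stable complex should survive normal washes.

At capture, CD44a–TurboGFP could reach the eluate by sticking to the resin, antibody or FLAG tag. To spoil the answer, that background would have to approach the specific signal. Both variants carry the same fluorescent tag and meet the same resin, so general stickiness should affect both. One variant could be stickier, but it would then also appear in its empty FLAG vector control, while TurboGFP alone tests for binding through the fluorescent tag. I see no particular reason to expect much background, and these controls would expose it.

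At elution, antibody heavy chain could come off the beads and run near FLAG-p53, at roughly 50 kDa. At worst this obscures the bait band, which peptide elution or a light-chain-specific secondary antibody would remedy. It would not create a variant-specific TurboGFP band.

I therefore expect the inputs to show both CD44a fusions at similar intensity, each at its own size and possibly broadened by glycosylation, with FLAG-p53 wherever it was transfected. The eluates should show comparable FLAG-p53 with either variant, but a clear TurboGFP band only for the variant that forms the stable complex. The other variant and the vector controls should give little or no TurboGFP signal in the eluates. That would demonstrate variant-specific association in lysates of infected cells, though not necessarily direct binding.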